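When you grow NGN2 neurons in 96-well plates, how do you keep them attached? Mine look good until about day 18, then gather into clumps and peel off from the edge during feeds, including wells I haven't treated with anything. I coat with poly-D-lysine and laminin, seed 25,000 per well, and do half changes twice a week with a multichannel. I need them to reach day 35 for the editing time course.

My best bet is the coating, since laminin wears away over a few weeks and feeds then lift the connected network. I'd try these in order:

1. Switch to 0.07% PEI in borate buffer for an hour, rinse four times with water, dry, then add 10 to 20 µg/mL laminin. Include 1 to 2 µg/mL laminin in feeds.
2. Feed slowly against the wall with warm medium, always leaving 100 µL behind. Fill the perimeter wells with PBS to limit evaporation.
3. If clumps contain dividing cells, give 2 µM Ara-C for 48 hours around day 4.

Compare both coatings at 15,000 and 25,000 cells on one plate, since sparser networks pull less. Include wells with 5,000 to 10,000 astrocytes, the most dependable fallback. Mouse astrocytes let you measure neuronal editing with human-specific primers.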